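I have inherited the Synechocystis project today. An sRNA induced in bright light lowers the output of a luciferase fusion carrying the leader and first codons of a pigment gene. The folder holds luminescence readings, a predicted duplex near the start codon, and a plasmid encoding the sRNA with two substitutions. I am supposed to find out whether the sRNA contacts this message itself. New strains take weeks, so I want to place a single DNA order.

The standard design restores pairing at the best predicted site only, which can mislead if those sRNA bases also bind elsewhere on the message. The substitutions would spoil both contacts, and if both are needed, my one repair would make a real site look false.

Before ordering, then, I will take the 10–15 sRNA nucleotides around the substitutions and look for complements throughout the leader and early codons, counting wobble pairs. I will mask the best hit, rerun the prediction and read the sequence myself, keeping weak matches too.

If two candidates turn up, I need three new reporters, with one site compensated, the other compensated, and both compensated. All must preserve translation signals and local folding. These and the original each get empty vector, normal sRNA and mutant sRNA. Within each reporter, I will divide empty-vector luminescence by luminescence with sRNA.

If only the double switches its preference to the mutant sRNA, both sites contribute. If each single answers to both sRNAs, they are probably redundant. Nobody knows how often joint repair is needed, but this order will test it here.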